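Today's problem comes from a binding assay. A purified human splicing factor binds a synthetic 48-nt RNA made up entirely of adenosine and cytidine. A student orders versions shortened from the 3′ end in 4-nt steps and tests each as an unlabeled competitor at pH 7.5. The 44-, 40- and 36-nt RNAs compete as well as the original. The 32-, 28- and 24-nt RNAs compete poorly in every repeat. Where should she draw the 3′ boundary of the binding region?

She should draw it between positions 32 and 36, just where you would expect. Let's see why that is safe.

A run of failed truncations can mislead you when the RNA folds. You cut partway through a dispensable hairpin, and the leftover strand may pair with the functional core and disable it. In that case you keep cutting until the whole hairpin is gone, because activity may come back.

But what is this RNA made of? It contains only A and C. With no G or U, it has no Watson–Crick or G–U pairs available, so at this pH there is no stable stem to cut into and no strand to trap the core. These are also free synthetic molecules, so trimming brings no vector sequence alongside them.

She can therefore read the series directly. She compares each competition curve with that of the full RNA and keeps the shortest version that matches within replicate scatter, which is the 36-mer. She has no reason to hunt for recovery among still shorter RNAs. Her next job is to trim the 5′ end and confirm that an RNA carrying both trims still binds.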